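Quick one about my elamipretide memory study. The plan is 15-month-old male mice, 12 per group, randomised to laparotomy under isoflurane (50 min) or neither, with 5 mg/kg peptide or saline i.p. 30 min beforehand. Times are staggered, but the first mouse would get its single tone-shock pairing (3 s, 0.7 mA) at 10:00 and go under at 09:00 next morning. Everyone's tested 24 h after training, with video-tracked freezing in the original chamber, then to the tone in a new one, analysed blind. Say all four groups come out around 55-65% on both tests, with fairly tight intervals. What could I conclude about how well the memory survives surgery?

Video tracking scores stillness, which reflects memory only if the mouse would otherwise be moving normally. Your first mouse goes under at 09:00, comes off isoflurane at 09:50 and is tested at 10:00. Ten minutes after a laparotomy, a 15-month-old mouse will probably be groggy, cool and sore, and the software will count that immobility as freezing. Only the operated groups are affected, and blinding won't correct it.

So 55–65% everywhere wouldn't show that the memory survived. Operated mice could remember poorly and make up the difference by sitting still, and residual anaesthetic could also impair retrieval. Tight intervals can't separate those possibilities, and you couldn't judge elamipretide's effect either. High freezing in the new chamber before the tone would expose the problem, though subtracting it wouldn't reliably rescue the memory score.

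I'd move testing for all groups to about three days or more after surgery, and confirm that open-field movement and pre-tone freezing are comparable. Similar scores then would support preserved memory.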